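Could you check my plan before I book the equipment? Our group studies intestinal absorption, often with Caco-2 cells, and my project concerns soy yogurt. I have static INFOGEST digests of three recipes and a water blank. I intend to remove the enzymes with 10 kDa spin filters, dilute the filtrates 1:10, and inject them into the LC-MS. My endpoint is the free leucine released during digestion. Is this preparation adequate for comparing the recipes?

Yes, keep your 10 kDa filters. Such filtrates become a concern on Caco-2 monolayers, where they can lower electrical resistance despite normal viability and a 3 kDa filter is preferable. Laboratories report mixed results on that, so check resistance if you ever add cells. Your samples go straight into an LC-MS, leaving no barrier to damage. Filter promptly in the cold, confirm recovery with a leucine spike, and quantify against standards. Then correct for dilution, subtract the water blank, account for leucine already free before digestion, and compare the recipes.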